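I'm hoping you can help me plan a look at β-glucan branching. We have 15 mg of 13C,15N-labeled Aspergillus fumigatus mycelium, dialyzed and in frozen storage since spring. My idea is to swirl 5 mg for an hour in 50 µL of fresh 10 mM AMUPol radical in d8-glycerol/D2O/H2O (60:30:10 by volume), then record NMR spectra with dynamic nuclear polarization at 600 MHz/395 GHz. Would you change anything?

These spectra get their strength when microwaves drive polarization from AMUPol to nuclei in the wall. With previously frozen, dialyzed A. fumigatus mycelium like yours, swirling gives no enhancement, and extra time won't rescue it. Grinding in the radical solution multiplies the signal by about thirty.

Keep your amounts, but replace the hour of swirling with 10–15 minutes of thorough grinding, a duration that works without being a proven optimum. Transfer 3 mg, still well hydrated, to a 3.2 mm sapphire rotor. Then acquire at about 105 K with 8 kHz magic-angle spinning.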